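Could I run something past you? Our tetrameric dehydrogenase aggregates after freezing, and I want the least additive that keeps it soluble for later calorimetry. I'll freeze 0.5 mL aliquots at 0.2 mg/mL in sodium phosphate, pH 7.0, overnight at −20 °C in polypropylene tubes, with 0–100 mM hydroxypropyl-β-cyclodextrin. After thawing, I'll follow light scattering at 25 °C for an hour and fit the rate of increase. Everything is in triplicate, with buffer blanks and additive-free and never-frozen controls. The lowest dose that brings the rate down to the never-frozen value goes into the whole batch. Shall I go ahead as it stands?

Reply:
Your controls cover the comparison well, so I looked mostly at what happens inside the tubes. Sodium phosphate can acidify by several pH units during freezing as the dibasic salt crystallizes, and slow freezing exposes a dilute tetramer to concentrated salts and ice surfaces. That may well cause your aggregation, but it doesn't invalidate a screen meant to protect against those very conditions.

The cyclodextrin could contribute scattering and, near 100 mM, slow particle collisions through viscosity. Blanks at each dose handle the former, while the latter is unlikely by itself to flatten a substantial rise. It can also affect calorimetry through dilution heats or ligand binding, but you are already minimizing the dose, and ordinary buffer matching deals with much of that.

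What concerns me is when the damage happens. Your rate describes only the hour after thawing, whereas much of the aggregation may occur during freezing and the thaw itself. A badly damaged sample could start cloudy and stay level because the susceptible protein has already aggregated. Its signal could even fall as clumps settle. Either could pass your rule of matching the never-frozen slope. The additive-free control won't necessarily expose this, since it might keep rising while an intermediate dose stops further growth without preventing the initial loss. Triplicates would simply reproduce that misleading result, and you would commit the whole batch to too little protection.

I would go ahead with the same samples but change the deciding measurement. After the hour, spin them hard and measure protein in the supernatant against identically treated never-frozen material, using matched blanks. Choose the lowest dose that gives full soluble recovery, provided its absolute blank-corrected scattering before the spin also matches the never-frozen level, which catches aggregates too small to pellet. Aggregation finishing before your first reading is only a risk, but I'm quite sure the slope alone cannot exclude it.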